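When does a gene's output stop telling you about its regulator? Take hutA, a bacterial gene that comes on when iron runs short. Delete the efflux pumps, and it comes on in rich medium too, because an envelope stress pathway has its own switch for it.

Or take a bacterial promoter followed through a reporter enzyme. Add an oxidant, and the response can look smaller than it is, probably because the enzyme or its manufacture suffers. One reading runs high and one low, but in both the intervention gets at the readout by a side door.

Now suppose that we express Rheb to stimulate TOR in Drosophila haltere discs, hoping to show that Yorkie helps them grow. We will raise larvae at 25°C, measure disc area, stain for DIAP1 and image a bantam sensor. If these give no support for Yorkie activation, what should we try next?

Notice that we are changing something very general and watching things well downstream. That gives the intervention many chances to alter the signal on its own account. Rheb is our deletion or oxidant, Yorkie our regulator, and DIAP1 and bantam our exposed outputs. Analogy cannot give the direction, but knowledge of the wing suggests that they will read low, tempting us to declare Yorkie suppressed.

In wing discs, excess TOR reduces both with no detectable decline in Yorkie activity. Blocking TOR deceives differently: pouch Yorkie becomes more nuclear and less phosphorylated while its binding and output decline. For the haltere these are suspicions, so test them. Move to fj-lacZ, ex-lacZ and a minimal diap1 enhancer, first checking that Yorkie knockdown lowers them in this tissue. If Rheb bypasses Yorkie, they should hold steady as DIAP1 falls. Then measure whether Yorkie still occupies the enhancer.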